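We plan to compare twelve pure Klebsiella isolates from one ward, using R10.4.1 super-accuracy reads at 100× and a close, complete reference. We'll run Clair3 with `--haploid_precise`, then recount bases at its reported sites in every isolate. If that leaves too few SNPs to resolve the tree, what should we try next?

Best answer: Look at what gets eliminated before your recount begins. A rule describing the typical positive throws out real cases that look different. Prion blots have this trouble: demanding that bands shift after protease digestion misses contamination on steel, where the protein can survive unshifted.

Your rule is that a SNP must be labelled homozygous. For unknown reasons, Clair3 labels some well-supported SNPs heterozygous, and `--haploid_precise` silently deletes them. Those lost from every carrier never get recounted, so isolates look too alike.

Don't accept all heterozygous calls, which adds more errors than it fixes. Call the same alignments with BCFtools, filter each set separately, and pool the sites. Recount them in all twelve isolates, assigning N unless both strands show a clear majority, and cross-check borderline clusters with polished assemblies.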